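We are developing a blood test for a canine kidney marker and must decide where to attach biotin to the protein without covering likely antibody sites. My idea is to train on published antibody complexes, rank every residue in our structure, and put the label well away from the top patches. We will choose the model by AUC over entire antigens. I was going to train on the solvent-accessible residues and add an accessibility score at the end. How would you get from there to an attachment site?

Your AUC includes buried residues, yet your training would omit them. That sacrifices the surface-versus-core composition behind much of a patch score's power, and your final accessibility term will only partly compensate.

Rebuild the table as log(frequency among antibody contacts/frequency among all other residues), core included. Sum it over neighbourhoods about 22 Å in radius, with weights declining with distance, then tune a modest exposure contribution. Attach biotin at an accessible position far from the leading patches. Those patches partly reflect general surface character, so confirm that the labelled protein still binds your antibodies.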